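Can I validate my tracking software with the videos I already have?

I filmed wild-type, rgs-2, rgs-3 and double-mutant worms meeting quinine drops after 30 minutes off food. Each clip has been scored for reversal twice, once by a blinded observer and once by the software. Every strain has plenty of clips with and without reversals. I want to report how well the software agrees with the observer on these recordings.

Best answer: Your existing videos will do. Extra time points matter when you infer whether RGS loss raises or lowers sensitivity, since the double mutant turns hypersensitive later off food than the singles. You are comparing two scores of the very same event, so feeding state cannot differ between them. Make a two-by-two table of observer and software calls for each strain. Report the fraction of observer-scored reversals that the software detects and the fraction of nonreversals that it correctly rejects, each with a confidence interval.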